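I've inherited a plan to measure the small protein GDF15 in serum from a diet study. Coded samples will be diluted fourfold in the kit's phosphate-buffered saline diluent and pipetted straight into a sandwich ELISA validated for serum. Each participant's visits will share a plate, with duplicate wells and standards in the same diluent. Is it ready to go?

Plate-to-plate variation comes to mind first, but it won't distort changes within a person whose visits all sit on one plate.

Serum, saline and a small target do remind me of a problem in mass spectrometry preparation. A cleanup can carry off the analyte and leave a falsely low reading. When acetonitrile is used to precipitate albumin, added salt makes small proteins drop out at lower solvent percentages, and they are discarded with the pellet.

That requires a precipitating solvent and a pellet to discard. My diluted serum goes directly into the wells, so I have neither. Saline alone doesn't precipitate GDF15, and the plate is washed only after antibody capture, under conditions already validated for serum. There is no reason to alter the diluent. I'll make the fourfold dilutions in the kit's buffer, load the duplicates and standards, and run the plan as written.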